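How often does a mutation do only what its label says? I have been reading about 53BP1, a DNA repair protein. Alanines introduced to prevent phosphorylation also weaken its grip on a partner, probably because the partner touches those same residues. Phosphorylation then gets credit for the whole defect.

The RNA export protein Rev, from a horse virus, sets a similar trap. A substitution used to stop it assembling with itself also disrupts its accumulation in the nucleus, so export fails even for RNAs that need little assembly. In both cases, a residue chosen for one task turns out to serve two.

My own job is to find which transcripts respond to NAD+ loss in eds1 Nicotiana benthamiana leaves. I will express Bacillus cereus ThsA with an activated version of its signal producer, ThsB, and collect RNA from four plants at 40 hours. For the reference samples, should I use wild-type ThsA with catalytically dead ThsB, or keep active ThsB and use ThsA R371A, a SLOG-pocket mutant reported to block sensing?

The second option trusts a label just as those experiments do. R371A is my alanine swap, sensing is my intended target, and the resting state is what I would be assuming intact. The match is imperfect, though: those mutants lose activity, whereas this one happens to gain it, so I need to check for too much activity without a stimulus. My reference would itself be short of NAD+, and I would miss the transcripts I want.

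The SLOG domain seems to hold the NADase off as well as detect the signal, and R371A alone kills leaf tissue in about five days. I will take the first option, with each strain at OD600 0.4 initially, diluting the producer until it is harmless alone. Since resting ThsA lowers NAD+ mildly, I will add catalytically dead N112A too. Any pocket mutant stays listed as possibly hyperactive until I have compared it with unstimulated wild type in these leaves at similar protein levels.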